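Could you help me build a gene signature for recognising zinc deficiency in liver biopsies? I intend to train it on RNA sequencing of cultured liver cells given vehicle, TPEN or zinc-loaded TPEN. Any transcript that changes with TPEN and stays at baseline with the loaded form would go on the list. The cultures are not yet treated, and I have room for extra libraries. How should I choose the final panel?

Settle which metal those genes follow before training anything, because your filter could admit copper-responsive genes. TPEN lowers copper and manganese as well as zinc in copper-loaded fibroblasts. In aerated, zinc-free buffer it pulls Cu(I) off a strong synthetic ligand, with oxygen trapping the metal as Cu(II). Zinc loading blocks that capture, I suspect because zinc is slow to let go. Your control could therefore erase responses to either metal.

My first try would be to spend the spare libraries on PSP-2, a membrane-permeant Cu(I)-selective chelator, and PSP-2 preloaded with equimolar Cu(I). Start at 10 µM for five hours, matched to TPEN, and read viability in every group. Measure copper, manganese and zinc in sister wells by inductively coupled plasma mass spectrometry, since an unchanged transcript tells you little unless copper fell.

Set aside genes that respond to both free chelators but not to nontoxic loaded PSP-2. They are copper candidates, though zinc may contribute. Check the remainder for manganese dependence, and train only on those that also respond to zinc transporter manipulation.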